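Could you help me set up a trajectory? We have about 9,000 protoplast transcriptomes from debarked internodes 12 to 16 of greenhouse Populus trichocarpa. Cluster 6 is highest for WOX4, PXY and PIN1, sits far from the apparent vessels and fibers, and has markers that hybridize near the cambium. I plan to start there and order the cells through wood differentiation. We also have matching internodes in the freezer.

Use those internodes first, because cluster 6 may be ray parenchyma, an endpoint. Most initials leave with the bark, while rays can share your markers, their location, and that distance from vessels and fibers.

Laser-microdissect and sequence rays, vessels and fibers. Match clusters by whole-transcriptome correlation and shared upregulated genes, accepting labels where both agree. Only then seek origins among the remaining clusters. If cluster 6 matches rays, point the arrow toward it. Results vary between labs, so let this comparison decide for your trees.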